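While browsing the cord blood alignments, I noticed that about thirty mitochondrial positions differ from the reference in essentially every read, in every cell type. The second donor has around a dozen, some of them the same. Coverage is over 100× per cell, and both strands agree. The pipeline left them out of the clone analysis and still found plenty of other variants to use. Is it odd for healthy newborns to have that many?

No, that's normal. These are inherited, homoplasmic variants that mark each baby's maternal lineage. The standard reference (rCRS) comes from one European person in haplogroup H, so a dozen differences is typical of a fairly close lineage and thirty of a more distant one. Some are shared because of common ancestry, or because the reference itself carries the rare allele, as at positions 263, 750, 1438, 4769, 8860 and 15326.

The pipeline was right to leave them out, since a variant present in every cell can't distinguish clones. That information comes from heteroplasmic variants, whose levels vary between cells, so you can carry on with the ones it kept.

Do save the excluded lists, though, because they have three handy uses:

1. You can assign each donor a haplogroup with HaploGrep. Expect most variants to fit one lineage, with a few private ones left over.

2. The positions that differ between donors let you catch sample swaps, separate pooled samples and flag doublets between donors. In a pool, low levels of the other donor's alleles also estimate ambient mtDNA.

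3. You can check candidate clonal variants against them. If one donor's apparent clone carries several of the other's inherited variants, it is probably contamination.

They won't reveal maternal cells in the cord blood, since mother and baby share these variants. That would take nuclear SNPs.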